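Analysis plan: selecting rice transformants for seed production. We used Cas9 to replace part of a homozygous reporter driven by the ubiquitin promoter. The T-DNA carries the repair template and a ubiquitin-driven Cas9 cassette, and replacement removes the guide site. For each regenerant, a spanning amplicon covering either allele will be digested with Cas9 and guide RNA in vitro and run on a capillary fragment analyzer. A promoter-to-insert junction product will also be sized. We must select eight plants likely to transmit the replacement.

A hasty shortlist would call half-cut plants with correct junction peaks heterozygotes, although many would transmit no replacement. Our donor carries the target's promoter, so it can recombine, form that junction and integrate elsewhere. Changes that miss the germline can look the same.

We will therefore map the primers against the whole T-DNA, require complete digestion of a parental control, and calculate cut signal divided by total signal. **Fully resistant plants with any junction peak, including an oversized one, will be advanced first.** Losing both sites probably marks the strong, early cutting that produces heritable replacement, and a long junction can be true targeting with end joining on one side. Half-cut plants will fill spare places.

Because end joining alone can also destroy both sites, we will genotype twelve selfed offspring per candidate. We will seek those that retain the junction, lack the original allele and give only donor-derived spanning product, then check both ends by blotting and long-range PCR. The ranking rests on little evidence, so we will record transmission by digestion class.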